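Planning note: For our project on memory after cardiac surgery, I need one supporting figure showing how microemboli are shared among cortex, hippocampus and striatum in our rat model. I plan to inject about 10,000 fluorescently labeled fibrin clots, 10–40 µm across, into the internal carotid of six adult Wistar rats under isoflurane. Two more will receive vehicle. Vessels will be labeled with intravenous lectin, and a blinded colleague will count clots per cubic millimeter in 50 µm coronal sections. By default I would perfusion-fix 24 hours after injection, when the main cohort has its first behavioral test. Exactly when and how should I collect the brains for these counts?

We want the figure to show how emboli are shared among three regions, so we need each clot still to be where it lodged when we count it. Numbers should be adequate. If even half of the 10,000 reach a hemisphere of roughly 600 cubic millimeters, we have about eight per cubic millimeter, and a few hundred in a hippocampus receiving an average share. Vehicle animals cover autofluorescence, and blinding covers scoring bias.

The difficulty is that these clots are fibrin. Unlike plastic microspheres, they can be lysed by the rat's plasmin system, break up and wash onward, and emboli this small can clear within hours. We cannot put a firm number on the loss by 24 hours, but it could be most of them. Uniform loss would preserve the proportions, yet we have no grounds to assume it, because clearance depends on vessel size, flow and collateral supply, all of which differ among these regions. A low hippocampal count could then mean either little delivery or fast clearance. Matching the behavioral time point does not help, since a clot that has vanished may already have caused injury.

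That pushes us toward collection within minutes, which is ample for lodging because transit through the brain takes seconds. It also makes us reconsider perfusion, as a pressurized flush could shift freshly lodged clots. We do not need it for vessel labeling, because the lectin is delivered by the circulation.

Waiting 24 hours carries a real risk of mapping clot persistence and mistaking it for delivery, so we should collect at a fixed five minutes after injection, under the same anesthetic. We give lectin about five minutes before the clots, so that it reaches vessels before they are blocked, then decapitate without perfusion, treating vehicle animals identically. We immerse 3–4 mm coronal slabs in cold 4% paraformaldehyde for 24–48 hours, cryoprotect, and cut the 50 µm sections for counting.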